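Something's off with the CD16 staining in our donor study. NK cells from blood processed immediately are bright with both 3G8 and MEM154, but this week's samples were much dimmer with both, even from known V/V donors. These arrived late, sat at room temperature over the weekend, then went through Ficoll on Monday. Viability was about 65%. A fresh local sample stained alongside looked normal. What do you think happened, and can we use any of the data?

The NK cells most likely shed their CD16 over the weekend. Stressed or activated NK cells cleave it through ADAM17, which removes both epitopes. Loss with both clones in known V/V donors argues against an allotype effect, and the normal fresh sample clears your reagents and cytometer.

Two things may have added to it. Dying cells stain unreliably, and aged granulocytes contaminate the Ficoll layer, where their CD16b can compete for antibody and confuse gating. Reanalyse on live, single, low side scatter, CD3-negative CD56-positive cells, excluding CD14 if you have it. If CD16 is still dim there, the loss is real. Low CD62L on leftover cells would support shedding.

I would exclude these samples from CD16 expression, CD16-defined subset and ADCC analyses. Don't call allotypes from them either, because a V carrier with dim MEM154 could look F/F, and the ratio to 3G8 is unreliable near background. A correction factor won't help, since the loss varies between samples. Broad lineage frequencies may be usable if flagged, but at 65% viability, selective death could skew those too. Apply the exclusion by processing delay and viability, and record it.

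The DNA should be fine, so freeze any remaining cells for FCGR3A genotyping with an assay that distinguishes it from FCGR3B. Resting overnight may restore some CD16, but it won't recover the original baseline, so you need redraws for expression and function.

For future samples, aim to process within 8 hours, with a consistent cutoff of 24 hours and viability above about 85 to 90%. Ship early in the week, or have the collection site freeze PBMCs promptly. If delays are unavoidable, a stabilising tube such as Cyto-Chex may work for phenotyping, provided you validate both clones in it. Splitting a few fresh donations and processing them at 0, 24, 48 and 72 hours will confirm the cause and show what delay you can tolerate.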